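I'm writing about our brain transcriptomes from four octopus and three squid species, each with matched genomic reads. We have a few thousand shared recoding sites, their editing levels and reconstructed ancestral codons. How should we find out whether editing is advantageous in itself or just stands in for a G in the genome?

Don't exclude edits that recreate ancestral residues, because both explanations predict them. Test whether the substitutions implied by compensation happened.

For each lineage, infer ancestral editing from other species only. Count recoding and synonymous sites above 10% editing (N, S) and below 5% (Nw, Sw). Without an advantage, at least NG = N − S × Nw/Sw prefer G. Multiply NG by the background synonymous A-to-G rate, multiply N − NG by the nonsynonymous rate, and add. Significantly fewer observed replacements supports adaptation collectively.

Labs reach opposing answers, so vary your species and ancestral editing criterion, one at a time.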